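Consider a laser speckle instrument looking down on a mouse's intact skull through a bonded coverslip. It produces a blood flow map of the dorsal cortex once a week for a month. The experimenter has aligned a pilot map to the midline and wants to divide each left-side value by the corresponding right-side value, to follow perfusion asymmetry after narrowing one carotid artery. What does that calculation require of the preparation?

All detected light crosses the adhesive. If defects independently hide a fraction f of each side, (1 − f)² of pairs survive, so obscuring a tenth loses nearly a fifth. Minimizing f requires removing defects before hardening, which self-setting glues and cements often prevent.

Therefore, mount the coverslip on UV-curing NOA61, remove all bubbles under magnification, shield the eyes, and only then cure. Leave the bone untreated, since EDTA adds no evident clarity and urea/detergent clearing seldom lasts. Laboratories report mixed outcomes, so measure f weekly as black artifact area over window area.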